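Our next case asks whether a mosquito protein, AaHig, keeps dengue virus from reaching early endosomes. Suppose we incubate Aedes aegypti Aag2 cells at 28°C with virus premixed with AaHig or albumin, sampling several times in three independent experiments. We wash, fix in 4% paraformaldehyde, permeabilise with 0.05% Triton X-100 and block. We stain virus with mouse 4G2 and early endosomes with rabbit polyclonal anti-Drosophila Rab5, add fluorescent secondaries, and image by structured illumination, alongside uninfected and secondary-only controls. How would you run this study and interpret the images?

Let's start with what each colour reports. The Rab5 channel shows wherever an antibody against the fly protein binds, so we might worry that it misses mosquito Rab5. But Rab5 is highly conserved between these insects, and a polyclonal antibody would have to lose most of its epitopes to fail. That is unlikely. Cytoplasmic puncta absent from the secondary-only control, ideally with a band near 24 kDa on a blot, would be reasonable reassurance.

The 4G2 channel reports flavivirus envelope protein. Aag2 cultures often carry an insect-specific flavivirus, but its envelope is very divergent, and our uninfected cells would reveal any signal large enough to matter. Envelope also stains whether it is outside or inside the cell, so surface virus lying above an endosome could mimic arrival. Optical sections largely resolve that, provided we score in three dimensions.

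Now, what would we see if AaHig did nothing? Virus would move from the surface into Rab5-positive compartments on the same schedule in both groups, then leave them or lose its signal. That is why the time course matters, since low overlap at one time could simply mean that we missed the peak.

So we can run the study as planned, with equal virus doses and samples at roughly 0, 5, 15, 30 and 60 minutes, well before new envelope protein accumulates. We collect channel-aligned stacks with identical settings, counting total virus puncta per cell and the fraction within or touching Rab5 structures, because structured illumination may resolve the cargo from its surrounding membrane. If association rises with albumin but stays low with AaHig, while similar amounts of virus remain at the cell edge, we conclude that AaHig blocks entry after attachment and before early endosomes. Fewer particles from the outset suggest reduced attachment, a later peak means delay, and matching curves mean no detectable effect on arrival.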